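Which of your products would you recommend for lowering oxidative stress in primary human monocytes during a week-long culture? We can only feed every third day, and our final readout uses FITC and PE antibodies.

I don't have a product range of my own, but I'd start with N-acetylcysteine at 0.5 to 2 mM, which supports glutathione synthesis inside the cells. Neutralise the stock and make it fresh, and bear in mind that it oxidises between feeds and can dampen inflammatory signalling. Trolox at 50 to 100 µM is the better choice when lipid peroxidation is the concern.

If the problem is peroxide in the medium, low-endotoxin, preservative-free catalase removes it without being used up, which suits your feeding schedule, and it shouldn't interfere with FITC or PE after washing. However, in monocytes becoming dendritic cells, a week of catalase can raise intracellular oxidants and impair maturation, apparently because the cells make more oxidants themselves. Other monocyte cultures may differ, so measure intracellular oxidants on days one and seven before adopting it.

Try catalase at 100, 300 and 1,000 U/mL alongside untreated cells, adding it at plating and again on days three and six. It gradually loses activity at 37°C, so check that three-day-old medium still clears a peroxide spike faster than untreated medium does. Ask for the lot's endotoxin figure, because monocytes respond to traces.

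Whichever you use, choose the lowest dose that helps without shifting your markers, since monocytes also use oxidants to differentiate. Include unstained cells for each treatment to check autofluorescence, and measure intracellular oxidants with a far-red probe such as CellROX Deep Red, because DCF overlaps FITC. If poor survival is the underlying problem, try 25 to 50 ng/mL M-CSF first, provided macrophage differentiation is acceptable.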